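**Study guide: when the control responds**

A circular control plasmid is meant to correct a yeast repair assay for how readily cells take up DNA. Colonies from a cut plasmid are divided by colonies from the circle. Yet cells short of the helicase Pif1 can yield few or no control colonies, probably because the circle carries telomere repeats. Apparent repair becomes inflated or incalculable.

In general, a denominator with sensitivities of its own writes them into the answer.

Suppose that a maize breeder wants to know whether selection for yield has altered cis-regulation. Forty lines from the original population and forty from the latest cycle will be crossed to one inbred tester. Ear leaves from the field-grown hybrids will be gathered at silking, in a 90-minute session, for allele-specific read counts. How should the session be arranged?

This design also trusts a denominator to absorb unwanted variation.

| Role | Yeast | Maize |
|---|---|---|
| Numerator | Cut-plasmid colonies | Breeding-line reads |
| Reference | Circle colonies | Tester reads |
| Cancels | DNA uptake | RNA input |
| May not cancel | Genotype's effect on the circle | Light, heat or clock effects on one allele |

If the latest cycle is sampled last, drift in either direction will pass for a response to selection. The yeast worker can change plasmids, but no tester is known to track every partner allele, so the breeder must fix the schedule.

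**What to remember:** Allelic ratios can vary with sampling order, within one such session, at more genes than differ between populations. Unequal allelic responses are the probable reason.

**What to do:** Pair original and selected hybrids within randomised blocks, collect them alternately, and record order, time and position. Fit breeding cycle, block and a cubic in order. If the cycles were sampled separately in time, call the result confounded and repeat the harvest.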